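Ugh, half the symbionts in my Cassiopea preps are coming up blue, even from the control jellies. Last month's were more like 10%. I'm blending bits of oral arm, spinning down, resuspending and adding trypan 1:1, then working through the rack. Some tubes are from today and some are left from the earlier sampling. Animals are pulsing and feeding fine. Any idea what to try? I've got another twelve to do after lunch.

With healthy animals and blue controls, I'd suspect the prep, starting with the leftover tubes. Split your counts by sampling date, then make one fresh control prep and read it after three minutes in trypan.

1. If only the older tubes are high, it's storage. Cells deteriorate in homogenate, and freezing can let dye in. Use those tubes for density only.
2. If blue increases along the rack, it's time in the dye. Reread your fresh prep at 20 minutes to check, and stain each tube just before counting.
3. If the fresh prep is high straight away, compare it with a piece gently ground by hand. Blending can heat and damage cells, so use short pulses and spin at about 500 × g for five minutes.
4. If both are high, check the liquids. Resuspend in filtered seawater, and try one part 0.4% trypan to four parts sample, since 1:1 drops the salinity considerably. Look for specks in a stain and seawater blank.

Count only cells with symbiont size and contents, because host cells and mucus go blue too.

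This afternoon, keep the twelve as intact tissue in seawater until each one's turn, and go ahead once a control reads near 10%. If none does, take density counts today and resample for viability with fresh stain.

If future preps must wait, try fixing them straight away in 10% formalin, since symbionts fixed alive can still exclude trypan during brief staining. It may not survive storage, so first check healthy and heat-killed controls fixed and held just as long.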